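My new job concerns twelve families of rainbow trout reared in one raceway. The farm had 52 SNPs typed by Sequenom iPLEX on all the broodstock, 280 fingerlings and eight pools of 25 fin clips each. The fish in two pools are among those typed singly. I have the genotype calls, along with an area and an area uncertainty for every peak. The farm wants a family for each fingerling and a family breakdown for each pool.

Most people would divide one raw area by the total, correct for heterozygote imbalance, and use the uncertainties only as a filter. But a fish lacking an allele often still shows a little area there, so homozygotes stray inward, especially in weak reactions. Taking the uncertainty off each area can pull them together with little effect on heterozygotes. Here is my order of work.

1. For every fish and pool, I compute x = area_A − uncertainty_A and y = area_B − uncertainty_B.

2. I mark x + y under roughly 3 as missing, adjusting that limit after viewing uncalled assays and retaining strong ones. Leftover negatives become zero.

3. Working in radians, I get p = atan2(y, x)/(π/2), then each SNP's three genotype means and standard deviations from all called fish.

4. I graph sqrt(x² + y²) against p, both raw and subtracted. The case for subtraction rests only on cluster appearance, and a clean panel may gain little.

5. I turn each fish's three normal densities at p into probabilities summing to one, and assign parentage with and without 1% genotype error. One discordant SNP can otherwise switch a family. Neither version is proven superior, but heterozygotes that lose a peak would make me allow for error.

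6. I read pool frequencies off straight lines joining (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamped at the ends. All three anchors matter, since homozygotes can sit a quarter of the scale from where they belong.

7. I regress those frequencies on parental mean frequencies by nonnegative least squares, weighting SNPs by the squared Welch t between the clusters flanking the pool's p, and scale the shares to total one.

8. I check frequencies in the two pools with known members, looking for rare alleles lost to subtraction.

With 52 SNPs for twelve families, the farm should expect only rough shares.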